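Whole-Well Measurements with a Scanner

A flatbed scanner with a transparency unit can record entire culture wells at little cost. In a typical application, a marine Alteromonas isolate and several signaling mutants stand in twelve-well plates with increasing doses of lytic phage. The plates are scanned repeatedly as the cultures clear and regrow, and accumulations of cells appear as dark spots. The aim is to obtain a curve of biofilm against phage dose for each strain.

Include a matrix-null strain at every dose, including zero, and adjust the analysis until its infected wells read essentially blank. A scanner registers blocked light regardless of what holds cells together. Where lysis is extensive, strains deficient in matrix may produce wide aggregates unseen in wild type, so simple thresholding can give a defective mutant a convincing dose response.

The control must lack the biosynthetic genes themselves, because regulatory mutants may retain some matrix. Invert the scans, normalize local contrast, blur, threshold at a fixed value, and median-filter. Compare spot areas in the infected control and wild type throughout the time course. Select a maximum area that separates them, and use it for all strains and doses. Integrate inverted intensity over the accepted spots, and plot the rejected material as its own phenotype.

Use reserved wells to confirm that fused wild-type colonies and small mutant colonies still pass, and check the strain order with a matrix label. Labeling is also safer when no size boundary exists. How widely this aggregation occurs is unknown, and the control reveals whether a given isolate needs correction.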